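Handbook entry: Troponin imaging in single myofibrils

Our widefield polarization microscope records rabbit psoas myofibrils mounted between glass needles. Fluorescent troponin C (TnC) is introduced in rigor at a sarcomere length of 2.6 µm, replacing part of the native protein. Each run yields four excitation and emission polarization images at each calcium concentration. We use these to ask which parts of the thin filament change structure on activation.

1. Log the overlap boundaries during exchange, and expect brighter TnC in the I-band. Incoming protein probably reaches sites more easily outside the crowded lattice, which even a single myofibril retains.

2. Image subresolution beads to measure the point spread function (PSF), because widefield blur mixes neighboring bands.

3. Fit total intensity with separate I-band and overlap label densities, ρ, convolved with the PSF. Start with 10% nonspecific binding. Compare against a uniform fit, since the bias has not appeared consistently across laboratories and needs confirming on this rig.

4. Calculate the order parameter P2 = (3⟨cos²θ⟩ − 1)/2 from the four images, where θ is the probe's angle to the filament axis. Base structural conclusions on this normalized quantity, since a bright band may simply hold more probe.

5. Fit regional values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. This accounts for brighter regions contributing more at boundaries.

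6. Inspect relaxed myofibrils as a control. Their P2 should be flat even where brightness varies.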